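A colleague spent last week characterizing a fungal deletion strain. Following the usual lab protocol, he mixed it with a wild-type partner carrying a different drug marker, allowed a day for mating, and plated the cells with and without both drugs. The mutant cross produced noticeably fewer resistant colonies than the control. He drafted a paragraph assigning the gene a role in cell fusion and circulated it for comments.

Score fusion under the microscope before assigning this role. The plates report fusion multiplied by the outgrowth of its products, so a fall in either gives the same result. Even a species capable of forming dikaryons may grow poorly when normally early nuclear fusion is blocked. In Cryptococcus deneoformans, expect only a quarter to a third of the usual colonies when even one parent lacks KAR5, although the cells join normally.

I would repeat the work as follows.

First, find out when nuclei fuse in these strains. Mark each parent's nuclei with a different color and look for both colors within one nucleus in early products. A lone nucleus is insufficient evidence, as unisexual growth can produce one too.

Second, if nuclei fuse early, include plates receiving three to four times the usual cell number, and refine that amount with trial dilutions.

Third, set up wild-type, one-mutant and two-mutant crosses on the same day. The wild-type partner may not supply what is missing.

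Fourth, divide double-resistant by nonselective counts, allowing for dilution. Express each frequency as a proportion of wild type and call it R.

Fifth, make the observation on which the claim depends. With one parent fluorescent, inspect about 100 pairs connected by conjugation tubes at 24 hours. Divide the fraction glowing in both cells by the wild-type fraction and call it F.

Finally, compare them. The paragraph stands if F is low. If F is near one while R is low, it should describe probable loss after fusion, with R/F estimating relative outgrowth provided that pairing is unchanged. Look for a buildup of products with separate nuclei, and ideally watch whether individual products grow, since neither ratio directly shows arrest or death.

The connection with nuclear timing rests on two species and few backgrounds, so treat the expected drop as a starting guess.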